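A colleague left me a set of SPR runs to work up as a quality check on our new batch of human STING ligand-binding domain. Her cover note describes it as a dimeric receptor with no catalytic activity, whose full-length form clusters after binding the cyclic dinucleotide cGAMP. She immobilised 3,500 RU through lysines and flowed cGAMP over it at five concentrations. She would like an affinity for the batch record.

These traces rise as nucleotide accumulates on the chip and fall as it departs, whether whole or in pieces. When tightly packed proteins oligomerise into an enzyme that cuts the ligand, the fall includes product release and the affinity is understated. STING has no catalytic activity, however, so cGAMP leaves whole and that bias cannot arise. I need neither a cleavage-resistant analogue nor a search for a turnover-free density. I will double-reference the curves, fit one site per dimer, inspect the fit as usual and record the KD.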